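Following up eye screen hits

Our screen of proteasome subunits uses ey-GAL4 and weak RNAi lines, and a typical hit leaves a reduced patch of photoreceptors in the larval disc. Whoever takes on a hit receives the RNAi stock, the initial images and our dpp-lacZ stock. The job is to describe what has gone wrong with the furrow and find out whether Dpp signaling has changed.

1. Collect driver-only and knockdown larvae, each with and without dpp-lacZ, at one temperature and preferably as siblings. Putting the reporter in everything hides interactions, since it can spare healthy discs yet stop a weakened furrow from forming.

2. Score furrow frequency, eye field area and the Elav-positive fraction of that area. These measures work in all four groups, and normal lacZ staining does not establish harmlessness.

3. Compare the RNAi effect between carriers and noncarriers. Nobody knows how common interference is, so check every hit. A difference marks the reporter chromosome as a modifier.

4. Name the defect from noncarriers. Posterior medial photoreceptors mean that the furrow started, whatever carriers show.

5. Stain noncarriers for phospho-Mad, which reads Dpp activity without added DNA. If it is unchanged, examine Wingless, which opposes Dpp.

6. Check size, mitoses and the response to P35, because growth or death could contribute. Verify specificity with another RNAi and a rescue construct.

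7. Approve the reporter for these conditions only if severity matches and could still increase, because a maximal defect conceals enhancement.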